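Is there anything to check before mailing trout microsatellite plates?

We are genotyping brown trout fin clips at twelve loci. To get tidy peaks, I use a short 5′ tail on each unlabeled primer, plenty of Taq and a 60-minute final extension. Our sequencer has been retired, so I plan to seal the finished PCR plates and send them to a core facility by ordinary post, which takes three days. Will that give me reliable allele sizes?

What stands out is three warm days with active Taq, in reactions designed to push adenylation. Taq can go beyond the normal A-tailed product, N, and attach a second untemplated base. Generous enzyme, long extensions and primer tails can all encourage this. At a vulnerable locus, N+1 can reach about half the height of N in a day at room temperature and replace it within a few days. You could receive beautifully tidy peaks that are one base too long.

Sealing the plates does nothing about that. As soon as cycling ends, add EDTA to about 3 mM final. It has to tie up the magnesium, so check your buffer and do not settle for 1 mM. Alternatively, add three volumes of formamide, or freeze at −20°C and ship frozen.

The evidence comes from human Y-STR typing, and your mix may be unaffected. To find out, have the core amplify a few samples, size them immediately, and rerun treated and untreated portions after three days on the bench. If only the untreated portions shift, also cut enzyme and extension to the minimum that removes N−1.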